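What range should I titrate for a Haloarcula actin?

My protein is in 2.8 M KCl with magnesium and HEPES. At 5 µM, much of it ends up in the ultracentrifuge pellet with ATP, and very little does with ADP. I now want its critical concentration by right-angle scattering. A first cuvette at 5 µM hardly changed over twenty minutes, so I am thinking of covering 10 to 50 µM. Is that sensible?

Scattering depends on the size of assemblies as well as their amount, whereas a hard spin can collect even weak scatterers. Your pellet shows that 5 µM already exceeds the threshold. Going higher would miss the breakpoint entirely.

Stay in the low micromolar range and make the polymer brighter with PEG 8000, which probably draws filaments into bundles.

1. Compare 0 and 17.6% PEG at 5 µM protein with 3 mM MgATP. Allow three hours at 37 °C, alongside ADP and no-protein tubes.
2. Vary PEG if necessary until ATP scatters clearly, ADP remains near baseline and no KCl crystallizes. Experience is limited to one homolog, so this check matters.
3. Incubate roughly 0.1 to 5 µM protein the same way. Take 315 nm endpoints, repeating some later to verify the plateau.
4. Remove the PEG background and fit I = b + m·max(0, C − Cc), where C is total protein. You need several points on the flat part.

Because PEG may shift Cc, also plot pelleted against total protein without it. Quote that x-intercept and the optical breakpoint as apparent values.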